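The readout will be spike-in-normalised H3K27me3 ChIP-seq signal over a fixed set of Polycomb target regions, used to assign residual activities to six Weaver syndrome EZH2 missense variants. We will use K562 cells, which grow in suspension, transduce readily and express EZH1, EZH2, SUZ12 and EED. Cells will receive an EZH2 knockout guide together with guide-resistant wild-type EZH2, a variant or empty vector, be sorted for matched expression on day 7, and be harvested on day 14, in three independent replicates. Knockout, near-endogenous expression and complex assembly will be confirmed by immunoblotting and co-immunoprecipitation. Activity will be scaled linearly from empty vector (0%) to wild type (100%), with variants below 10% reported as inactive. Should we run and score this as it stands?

I first want to know whether old H3K27me3 will have cleared by harvest. K562 cells double roughly daily, so even the week after sorting should dilute inherited marks around a hundredfold, and substantially even if growth slows. Spike-in normalisation preserves global differences, fixed regions avoid peak-calling bias, and the expression and assembly checks cover unstable or unincorporated protein.

Next I need to understand what zero means. Empty-vector cells lack EZH2 but retain EZH1, which can use the available SUZ12 and EED to maintain some H3K27me3, particularly at strong Polycomb targets. Subtracting that background works only if EZH1 contributes equally when a variant is present.

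I don't think I can assume that. An EZH2 variant that assembles normally competes with EZH1 for those partners, and its complexes may compete for chromatin sites. A catalytically dead protein could therefore push the signal below empty vector. A partly active one could add its own methylation while displacing a similar amount of EZH1 activity, and appear to do nothing.

Could this move a variant across the cutoff? Suppose wild type gives 100 units, empty vector 25 and assembled but dead EZH2 gives 5. A variant giving 30 scores about 7% on the proposed scale and is called inactive, yet it restores about 26% of the range above the dead enzyme. Those numbers are illustrative, but the EZH1 contribution is unmeasured, and nothing stated makes it negligible. Co-immunoprecipitation would confirm that the variants can compete without showing how much that shifts the baseline.

Knocking out EZH1 too would remove the ambiguity, but adds another edit and may compromise growth. One additional construct would supply a baseline with the same competition as the variants.

I would run the experiment with an assembly-competent, catalytically dead EZH2 added at matched expression in all three replicates, and use that as 0%. Empty vector stays in to show any displacement effect. I would report the scores as cellular H3K27me3 restoration relative to wild type, and apply the 10% cutoff only on that revised scale.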